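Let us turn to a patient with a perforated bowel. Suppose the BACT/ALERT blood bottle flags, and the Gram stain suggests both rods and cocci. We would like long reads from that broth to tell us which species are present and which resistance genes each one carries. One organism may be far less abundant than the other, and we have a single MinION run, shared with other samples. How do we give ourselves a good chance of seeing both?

Extract the broth just as it is, with the QIAamp BiOstic Bacteremia kit, and get rid of the human reads on the computer.

You may feel that the rarer organism calls for removing human DNA at the bench. But think about what you would get. In a typical positive bottle, roughly one base in three is human. Take all of those away and your microbial data rise by about 60%, with the rare organism still outnumbered by its neighbour. And that is when depletion works. At least one laboratory gets only dilute, impure DNA from MolYsis and QIAamp DNA Microbiome, with no usable sequence. Then you see neither organism.

So, within 28 hours of the flag, draw off 1 to 1.5 mL and extract it, which takes ninety minutes. Read the purity ratios. If A260/230 is less than 2.2, or A260/280 less than 1.8, clean up with 1.8× AMPure XP beads. Make a rapid library, load an R10.4.1 flow cell, and use ordinary sequencing. Afterwards, run NoHuman on its default settings, classify what is left, and assemble it.

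Now work out coverage for each species separately, by dividing its bases by its genome size. You want about 25-fold before you rely on resistance-gene detection. With about twelve samples on the flow cell, E. coli takes 15 to 20 hours to get there, and a minority member of a mixture will lag behind the dominant one. Notice that halving the pool roughly doubles each sample's data, which already beats perfect depletion of a typical bottle.

When would I reconsider? I would do so if several of our own bottles came back mostly human and short of coverage, and then I would test depletion on a spare flow cell. For this patient, we extract directly, keep the pool small, and let it run overnight.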